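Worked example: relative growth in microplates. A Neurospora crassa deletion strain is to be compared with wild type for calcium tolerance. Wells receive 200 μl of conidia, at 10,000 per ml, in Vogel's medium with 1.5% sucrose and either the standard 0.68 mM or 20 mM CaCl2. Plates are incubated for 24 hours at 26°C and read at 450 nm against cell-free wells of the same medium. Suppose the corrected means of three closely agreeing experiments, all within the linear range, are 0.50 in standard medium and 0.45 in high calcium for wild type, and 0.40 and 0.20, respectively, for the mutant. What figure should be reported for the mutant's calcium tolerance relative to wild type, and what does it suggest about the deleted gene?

I notice that the mutant already grows less in standard medium, so I need to compare each strain with its own baseline. Wild type retains 0.45/0.50, or 90%, and the mutant retains 0.20/0.40, or 50%. A constant strain difference in conidial viability or light scattering should largely cancel in those ratios.

What else changes with the calcium? Adding about 19 mM CaCl2 contributes roughly 50 to 60 mOsm, and an osmotically sensitive mutant could respond to that. But Neurospora osmotic stress is normally imposed with many hundreds of milliosmoles, and Vogel's medium with sucrose already supplies roughly 200. The mutant would have to be extraordinarily sensitive to lose half its growth from this increment, so I think that explanation is unlikely.

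I also wonder whether the blank really cancels. Vogel's medium is rich in phosphate, so added calcium can produce haze, although citrate and the acidic pH limit it. Matching cell-free wells remove the shared haze, but growing mycelium could alter it by changing the pH. To erase the effect, the mutant's high-calcium reading would have to be 0.36, an error of 0.16 that spared wild type. Even oversubtracting 0.05 from both high-calcium readings would only mean that the true ratio was about 0.63. Unless the blanks are visibly cloudy, I would not expect this to alter the interpretation.

I would report a relative calcium tolerance of 0.50/0.90, which is about 0.56, or 56% of wild type, at 20 mM CaCl2 and 24 hours, alongside the mutant's 20% baseline growth deficit. The deletion makes the fungus calcium-sensitive, suggesting that the gene helps it cope with excess calcium, perhaps through sequestration, export or their regulation. Complementation would confirm the attribution to this gene, and growth alone cannot identify the mechanism.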